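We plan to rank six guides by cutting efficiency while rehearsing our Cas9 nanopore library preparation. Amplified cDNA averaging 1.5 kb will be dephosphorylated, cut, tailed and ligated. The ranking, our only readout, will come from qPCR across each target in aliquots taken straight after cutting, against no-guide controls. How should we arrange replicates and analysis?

Your preparation treats a plentiful, lightly modified material as inert, and leftover activity in such material can contaminate a measurement. A CLC-0 channel mutant whose slow gate supposedly stays open, for example, still closes enough to bias estimates of fast gating. Dephosphorylated cDNA likewise seems to accept adapters at its 3′ hydroxyls, leaving most pores showing adapter during sequencing.

That ligation may well happen in your tubes. It can only affect something measured after adapters are added, though, and your aliquots come out earlier. It cannot change how much target remains uncut in them.

Keep the preparation as planned. Run three independent digests per guide, with all six guides and a no-guide control in each batch. Normalise to an untargeted amplicon, calculate the fraction left intact relative to the control, and rank by the mean.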